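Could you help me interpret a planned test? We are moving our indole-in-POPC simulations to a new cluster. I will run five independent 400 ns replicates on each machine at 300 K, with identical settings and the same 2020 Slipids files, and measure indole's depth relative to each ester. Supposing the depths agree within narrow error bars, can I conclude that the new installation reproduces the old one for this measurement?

Most people would worry that trajectories diverge on different hardware, but you are comparing averages over independent replicates, which allows for that.

What catches my eye is that your reference points border a refitted part of the model, and improving one region can displace its neighbors. In POPC, the 2020 headgroup update worsens upper sn-1 order and puts both esters at one depth, probably through altered backbone conformations. For locating real indole, that would favor the original parameters.

To mislead you, though, the distortion must differ between the things compared. Both machines read the same files, so any misplacement of the esters belongs to the very answer that they should both give.

So yes, agreement would show that the installation reproduces these depths to within your uncertainty. Keep the files, run the replicates as planned, and report the difference between machines with its confidence interval.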